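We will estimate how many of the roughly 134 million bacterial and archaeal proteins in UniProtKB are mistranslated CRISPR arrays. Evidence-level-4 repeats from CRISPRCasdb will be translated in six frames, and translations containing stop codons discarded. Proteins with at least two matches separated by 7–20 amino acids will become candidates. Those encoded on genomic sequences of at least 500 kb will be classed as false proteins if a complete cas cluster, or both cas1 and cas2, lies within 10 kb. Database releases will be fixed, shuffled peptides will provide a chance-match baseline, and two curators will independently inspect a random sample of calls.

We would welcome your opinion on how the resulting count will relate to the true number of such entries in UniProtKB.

The detail that matters is that CRISPRCasdb is built from complete genomes, whereas much of UniProtKB comes from draft assemblies, including those of uncultured organisms. Your search can only find arrays whose repeats match the catalogue. This would matter little if repeats were nearly universal, but they vary widely between lineages, and one amino acid change can defeat an exact peptide match. Poorly sampled groups will therefore be missed disproportionately.

The later filters push in the same direction. The 500 kb requirement excludes many draft contigs and most plasmids, and assemblies often break at arrays. Requiring nearby cas genes excludes orphan arrays and those distant from their cas operon, although their translations are just as spurious.

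False positives are unlikely to offset these losses, because regularly spaced repeat matches beside cas genes are strong evidence of an array. The shuffled peptides and curators can confirm that precision, but neither measures what was missed.

Your count will therefore be a high-confidence lower bound, probably well below the true number, and the size of the gap cannot be obtained from this design. To estimate it, run a de novo array finder on the source DNA of a sample of entries' assemblies, stratified by taxon and assembly quality. Identify annotated proteins lying within convincing arrays, and measure the fraction your pipeline recovers. Report candidates failing only the length or cas filter separately.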